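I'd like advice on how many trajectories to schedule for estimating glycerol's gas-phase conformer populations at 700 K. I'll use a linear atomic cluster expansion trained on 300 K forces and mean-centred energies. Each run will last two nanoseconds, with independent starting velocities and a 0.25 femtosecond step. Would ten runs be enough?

Hot hydrogens usually raise concern about the time step, but yours is comfortably short. However, all ten runs share a preset model term, and fitted terms compensate for a bad preset. Dengue prevalence estimates that presume unchanged blood profiles between hospitals probably go astray this way, however often the patients are resampled.

Centring presets free atoms to be as stable as glycerol. Unsampled barriers can then become drops, probably for lack of a binding well. The effect on hot dynamics is inferred, but I suspect that every run could overpopulate the same false basins.

Before counting runs, fix the one-body terms to ground-spin-state isolated-atom energies, calculated with your training settings. Refit without centring or a free intercept, accepting slightly larger test errors. Include hotter training frames, check torsion scans, and recompute snapshots from one 700 K pilot with the reference method. If they agree, add runs until the populations reach the precision you need.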